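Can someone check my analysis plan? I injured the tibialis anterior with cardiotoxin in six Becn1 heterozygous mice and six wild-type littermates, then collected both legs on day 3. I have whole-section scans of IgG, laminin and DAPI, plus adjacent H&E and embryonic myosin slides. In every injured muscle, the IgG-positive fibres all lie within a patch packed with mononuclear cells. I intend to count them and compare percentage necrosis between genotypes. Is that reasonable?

Yes, conventional counting is adequate for these sections.

IgG counts overstate death when fibres become permeable but survive, as can apparently happen after injury in muscle with reduced autophagy. The sign is a population of positive fibres beyond the lesion, with normal size and shape, peripheral nuclei and no surrounding infiltrate. Such fibres need their own category and a later time point to check their fate. In both your genotypes, however, all the positive fibres lie inside the infiltrated patch, so you can go ahead.

1. Code the scans so that the scorer does not know the genotypes.
2. Set the IgG threshold from each genotype's uninjured legs, using the same rule and imaging settings for both.
3. Outline fibres across the whole section using laminin, excluding folds and tears consistently.
4. Count the IgG-positive fibres as necrotic. Use the adjacent slides to identify small, centrally nucleated fibres expressing embryonic myosin, and tally those separately as regenerating. List any profiles you cannot assign.
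5. Calculate percentage necrosis as 100 × necrotic fibres / all fibres in the section. If you have several sections from a muscle, average them to give one value per mouse.
6. Measure the area of the infiltrated patch, and divide the necrotic count by that area. This distinguishes a larger lesion from one more densely filled with dead fibres.
7. Plot the six values for each genotype, and report the difference with a confidence interval.

When you write it up, describe the result as necrotic fibres present on day 3. Macrophages are already removing debris by then, so a higher count could reflect either more death or slower clearance.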